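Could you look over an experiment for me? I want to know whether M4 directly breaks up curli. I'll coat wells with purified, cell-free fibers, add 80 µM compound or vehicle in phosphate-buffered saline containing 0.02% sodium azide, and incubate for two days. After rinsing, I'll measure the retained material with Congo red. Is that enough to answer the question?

Your signal will come from dye bound to the fibers that stay in each well, so it falls when material detaches or loses its ability to bind dye. Nothing in that process involves metabolism.

The azide dose becomes a problem when it is meant to arrest a living biofilm. An established *Salmonella* biofilm can require about 6% for 2 hours before its luminescence is fully suppressed, and such work calls for titration, removal controls and matched salt. Your fibers are cell-free. The azide only has to stop stray contaminants from growing over two days, and 0.02% is a normal amount for that.

Prepare replicate compound and vehicle wells with identical buffer and solvent concentrations. Include uncoated wells with and without M4 as blanks, and rinse all wells alike, collecting the azide waste away from acids and drains. Subtract the blanks, then divide the treated signal by the vehicle signal. Go ahead with 0.02%, and interpret a reproducible decrease as a direct effect of M4 on fiber retention or dye binding.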